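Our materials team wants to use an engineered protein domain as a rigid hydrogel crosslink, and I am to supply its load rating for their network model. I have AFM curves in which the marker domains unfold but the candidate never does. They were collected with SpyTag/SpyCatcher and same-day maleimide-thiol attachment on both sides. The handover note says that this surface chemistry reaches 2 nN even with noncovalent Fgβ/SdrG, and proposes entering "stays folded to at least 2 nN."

I must read the detachment forces from these very curves and rate the domain no higher than the loads it actually experienced. The 2 nN figure belongs to a different loading history.

With SdrG, anchors survive to be pulled many times, and that probably hydrolyzes their succinimide rings into a stronger open form. These SpyCatcher tethers had fresh, closed rings and only one pull each. They may well have snapped below 2 nN despite being covalent throughout. Borrowing the old number could build untested strength into the whole gel model.

I will keep single tethers with the full marker pattern and tabulate their final forces. For each proposed rating, I will count how many reached it with the candidate intact, and choose a level supported by many traces. I will quote that as a lower bound, together with the loading rate, calculated as retraction speed multiplied by the force-versus-piezo slope just before rupture.

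I cannot substitute a correction factor, because the evidence is too sparse to provide one. If the model needs 2 nN, I will request measurements with the reversible handle before signing off.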